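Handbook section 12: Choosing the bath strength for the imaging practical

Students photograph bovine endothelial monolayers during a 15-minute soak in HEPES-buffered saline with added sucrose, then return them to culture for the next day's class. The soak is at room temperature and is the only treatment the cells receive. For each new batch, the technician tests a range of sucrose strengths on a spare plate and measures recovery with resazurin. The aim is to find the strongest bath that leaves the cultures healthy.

A single sucrose series is the right test here. A matched NaCl series is needed when the result will become a general shrinkage limit, such as one for cryoprotectant design, because sucrose can damage attached endothelium more than salt at equal nominal osmolality. Laboratories differ on that effect, so anyone needing such a limit should compare both in their own cells. In this practical, however, the solution tested is the solution used. Any injury peculiar to sucrose belongs in the answer, and a salt curve would not change the choice.

1. Start with the class's isotonic buffer, including calcium and magnesium, because these help the cells stay attached.

2. Add about 67, 225 or 375 g sucrose per kilogram of water for 500, 1000 or 1500 mOsm/kg. For other strengths, allow m(1 + 0.095m) Osm/kg of added osmolality at molality m, since concentrated sucrose is not ideal. Check by osmometry so that the bath can be reproduced.

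3. Take a resazurin reading from every well beforehand, so that uneven seeding is not mistaken for injury.

4. Soak replicate wells for 15 minutes at room temperature, then return them to isotonic buffer using the students' washing technique. Wash isotonic controls the same way, because handling alone can remove cells.

5. Culture for 24 hours and read again, which allows delayed damage to appear. Inspect the wells too, as the next class needs intact monolayers.

6. Divide each well's final-to-initial signal ratio by that of the controls. This corrects the yield for normal growth.

7. Choose a strength comfortably below the first appreciable fall in yield, leaving room for variation between plates. Record it with the solute, time and temperature, since it applies to those conditions.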